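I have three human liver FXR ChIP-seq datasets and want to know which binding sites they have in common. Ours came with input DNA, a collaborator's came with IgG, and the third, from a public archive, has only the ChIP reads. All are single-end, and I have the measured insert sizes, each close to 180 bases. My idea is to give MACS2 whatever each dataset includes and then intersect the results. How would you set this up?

Start by calling all three without a control, using `--nomodel --extsize 180 -q 0.05 -g 2.7e9`. Otherwise, differences between controls could pass for differences in binding. MACS2 takes its local background from the control if there is one, and a patchy control that runs below the ChIP's real background can add weak calls in bulk.

Next, rerun the first two datasets with their controls and otherwise identical settings. Remove blacklisted regions throughout, and be suspicious of any severalfold increase. Try `-q 0.01` and `-g 2.45e9` as well, since big shifts reveal borderline calls.

Most importantly, examine shared and run-specific peaks separately. Compare summits with flanking ChIP coverage, and FXR motif frequency with matched random regions. If a control's additions are flat and motif-poor, stay with the no-control calls and exclude obvious control pileups from all three lists. If it removes artifacts or adds convincing sites, keep that run alongside the uniform comparison. There is too little evidence to say that omitting controls is generally better.

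Finally, check that targets such as NR0B2 survive, and report every run's count.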